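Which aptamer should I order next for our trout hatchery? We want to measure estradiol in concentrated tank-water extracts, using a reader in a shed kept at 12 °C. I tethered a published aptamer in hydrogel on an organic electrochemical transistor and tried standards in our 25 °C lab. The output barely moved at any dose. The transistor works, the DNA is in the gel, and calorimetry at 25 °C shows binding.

Flat traces with confirmed binding can arise when the free aptamer already has its binding shape. Estradiol brings no charge, so unless the DNA layer contracts or extends, its capacitance hardly changes and the transistor registers nothing. Cooling can change the starting shape and reveal a response, so hold off on ordering.

Run ascending standards in your extract matrix at 12, 18, 21, 25 and 30 °C, giving priority to 12 °C. Let the baseline settle at each setting and wait about 15 minutes per addition. Include triplicates and a strand that cannot bind, and compare amplitudes within one device.

A repeatable, dose-dependent change in either direction is usable. Fit the 12 °C changes to S = Smax·c/(K + c), retaining the sign, to obtain the plateau Smax and half-saturation concentration K. Read unsaturated extracts as c = K·S/(Smax − S).

Replace the sequence only if it stays silent at every temperature your reader could hold. The evidence for this behavior comes from cortisol aptamers in buffer, so your own series must settle whether it applies here.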